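A hasty reader would take correct nitrogen content as proof that a polymer cured with excess diaminopropane is well crosslinked. Yet the surplus lowers its softening temperature, probably because linkers form small rings instead of bridges. The analysis counts nitrogen in either arrangement.

Likewise, someone giving zebrafish four pulses of the factor Etv2 might decide that it cannot activate blood vessel genes in muscle. One pulse does so, but repetition erases the response, for uncertain reasons. Both readers have unknowingly passed an optimum.

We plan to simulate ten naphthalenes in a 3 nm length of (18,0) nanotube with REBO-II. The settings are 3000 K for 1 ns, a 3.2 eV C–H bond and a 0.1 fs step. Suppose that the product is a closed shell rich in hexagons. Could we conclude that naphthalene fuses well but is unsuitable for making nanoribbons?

This also judges a system from one forceful setting.

| Case | Input | What excess costs |
|---|---|---|
| Polymer | Linker | Heat resistance |
| Embryo | Pulses | Responding cells |
| Simulation | C–H weakening | Flat ribbon |

Hexagons, like nitrogen, occur in both wanted and unwanted products. At 3.2 eV, probably too little hydrogen remains to cap the edges, so closure is unsurprising and cannot yet be blamed on naphthalene.

Retest within the narrow ribbon window of 3.7–4.0 eV. Reset the potential, move the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹ (3.8 eV), and sample 1.50–1.57 every 0.01. Look for many hexagons together with nonplanarity around 0.6–0.8 Å and 0.26–0.31 bound hydrogens per guest carbon.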